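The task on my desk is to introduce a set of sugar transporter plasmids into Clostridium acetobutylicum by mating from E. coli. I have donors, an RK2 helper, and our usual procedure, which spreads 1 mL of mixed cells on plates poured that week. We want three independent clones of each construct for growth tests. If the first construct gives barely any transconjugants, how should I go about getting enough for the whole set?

Most people would first grow more cells and repeat the mating on a newly poured batch of plates. I'm tempted too, but that would leave two possible losses untouched. In helper-assisted matings into C. ljungdahlii, fresh agar and a large spreading volume each give fewer transconjugants from the same cells. Reducing the volume alone recovers only part of the yield there, and 100 µL on two-week-old plates beats either change by itself.

The benefit is established only for one strain of that species, so for my recipient it is something to try against our current procedure. This is how I'll do it.

1. I'll pour rich, antibiotic-free agar now, so that it is about two weeks old and well dried on the day. I'll pour the usual plates at the usual time, and make both sets anaerobic before use.
2. I'll borrow the amounts that work for C. ljungdahlii. For each condition, that means 40 mL of recipient at OD600 0.2–0.3, with 40 mL of donor and 10 mL of helper at OD600 0.2–0.5.
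3. I'll wash antibiotics and oxygen out of the E. coli, take them up in 100–200 µL of anaerobic medium per condition, and add the recipient pellet resuspended in its leftover liquid.
4. From one pooled mixture I'll take equal 100 µL portions. Half of them will go straight onto aged plates. I'll dilute the others to 1 mL each and spread them on our usual plates, so every plate receives the same number of cells.
5. I'll incubate both sets anaerobically at 37 °C for the same period of 12–20 hours, letting the small spreads dry completely.
6. I'll harvest both sets alike, put them through identical selection, and count transconjugants.

The condition with the higher count is the one I'll use for the remaining constructs.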